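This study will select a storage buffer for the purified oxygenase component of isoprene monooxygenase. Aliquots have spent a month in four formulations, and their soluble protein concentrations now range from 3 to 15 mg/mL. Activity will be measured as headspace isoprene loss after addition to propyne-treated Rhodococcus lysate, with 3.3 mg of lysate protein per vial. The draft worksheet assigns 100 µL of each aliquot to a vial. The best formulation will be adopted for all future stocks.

Dosing will be by mass. Equal volumes would deliver up to 0.45 mg per mg of lysate protein, and excess oxygenase can suppress turnover, probably by sequestering partner proteins. The best buffer could therefore rank last.

Each formulation will be tested at 0.025, 0.05, 0.1 and 0.2 mg per mg, using one lysate batch, since 0.1 is only a provisional guide. Ranking will use (rate with oxygenase − rate without) / mg added, within the proportional range. Apparently inactive samples will be retested at lower doses or with equimolar ferredoxin and coupling protein.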